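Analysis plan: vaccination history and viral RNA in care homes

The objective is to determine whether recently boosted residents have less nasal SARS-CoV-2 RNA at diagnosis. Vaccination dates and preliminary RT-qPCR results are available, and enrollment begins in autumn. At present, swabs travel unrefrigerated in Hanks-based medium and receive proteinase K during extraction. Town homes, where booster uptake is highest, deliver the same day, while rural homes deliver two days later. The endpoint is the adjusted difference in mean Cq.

Collection will be changed before groups are compared. Nasal RNases can degrade RNA in the present medium, and protease added afterward cannot restore it. Rural residents could thus appear to carry less virus, masking a booster effect. Preliminary results will be excluded.

All homes will receive tubes preloaded with proteinase K at 0.4 mg/mL in 1 mL of nuclease-free water. Because the enzyme retains activity without buffer or cooling, fortnightly resupply will suffice. Swabs will enter this liquid immediately and be processed within 72 hours. Before any cap is removed, tubes will spend 30 minutes at 37°C and another 30 at 75°C. RNA purification will follow, with infectious handling maintained until inactivation is validated.

These holding times rest on little evidence. We will therefore hold intact virus in pooled nasal fluid in fresh and aged tubes for zero, one and three days at the worst route temperature. Fold loss will be estimated as 2^ΔCq against a commercial stabilizer reference, and paired resident swabs will be used to check clinical performance.

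Only then will Cq be regressed on booster status, accounting for home and time since symptom onset.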